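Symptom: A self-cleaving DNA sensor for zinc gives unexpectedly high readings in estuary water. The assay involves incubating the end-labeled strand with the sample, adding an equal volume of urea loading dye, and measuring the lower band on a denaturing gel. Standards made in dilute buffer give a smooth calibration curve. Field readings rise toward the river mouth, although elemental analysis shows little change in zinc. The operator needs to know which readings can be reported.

Desalt the reactions and load them straight after heating before you report any reading. Stop each one with EDTA at twice the total divalent metal concentration, counting the water's magnesium and calcium. Precipitate with ethanol, rinse with 70% ethanol, and take up the pellet in 7 M urea containing EDTA but no extra salt. Have the gel waiting, heat for five minutes at 90 °C, and load at once. Treat the standards identically.

Seawater brings abundant cations into the loading dye. If the sensor is guanine-rich, these may fold uncut strands into a compact form that survives urea and is counted as product. EDTA alone leaves sodium free to do this, and heated samples can refold within minutes of cooling.

Evidence for this behavior is limited, so confirm it for your sensor. Recover a suspect lower band and rerun it, freshly heated and free of salt, next to uncut sensor. Material that moves back to full length was intact. If it stays low and the second fragment is detectable, the cutting is real, and you should investigate activation by other metals.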